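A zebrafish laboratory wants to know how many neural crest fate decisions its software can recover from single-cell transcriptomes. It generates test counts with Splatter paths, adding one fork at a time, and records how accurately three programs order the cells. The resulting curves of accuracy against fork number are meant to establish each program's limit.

Each simulated waypoint is its parent's log-expression plus a random change. Two waypoints therefore differ by the signed sum of the changes between them, and nothing prevents partial cancellation, especially after projection. With B branches there are B(B − 1)/2 pairs, so opportunities for accidental proximity multiply. Programs tolerate this unequally, confounding the curves.

This suggests an unvalidated check: S = neighbour edges joining non-adjacent branches / all neighbour edges. Calculate S before and after embedding, and verify overlaps visually. Compare programs where S is near zero, then confirm with another simulator, checked the same way.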